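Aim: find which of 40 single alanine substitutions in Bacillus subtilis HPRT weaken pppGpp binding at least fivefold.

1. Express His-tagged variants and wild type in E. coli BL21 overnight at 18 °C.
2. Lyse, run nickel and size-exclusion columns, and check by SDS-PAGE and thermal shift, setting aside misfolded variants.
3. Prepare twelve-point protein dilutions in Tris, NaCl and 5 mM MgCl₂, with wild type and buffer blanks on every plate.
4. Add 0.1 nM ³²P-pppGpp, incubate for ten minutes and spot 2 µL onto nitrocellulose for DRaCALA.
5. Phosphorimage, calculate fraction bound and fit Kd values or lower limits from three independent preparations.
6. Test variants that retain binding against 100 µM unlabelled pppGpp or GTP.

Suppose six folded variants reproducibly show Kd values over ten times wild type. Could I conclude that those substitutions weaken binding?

I want to know whether anything besides affinity could shift a variant's curve tenfold relative to wild type. The obvious candidate is inactive protein, since the fit uses total protein concentration. However, roughly nine tenths of a variant would have to be inactive, relative to wild type, in three independent preparations. That seems unlikely after size exclusion and thermal shift screening. Even a twofold concentration error would leave the effect above the fivefold threshold.

Could nucleotide carried over from E. coli occupy the site? Two columns and subsequent dilution should remove most exchangeable ligand, and the tighter-binding wild type would be the likelier carrier, which would shrink the difference. Tracer depletion does not worry me either, because 0.1 nM should be far below the Kd. If it did matter, it would again make wild type look weaker and understate the effect.

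Then I consider the spotting itself. DRaCALA relies on protein sticking to nitrocellulose while free ligand spreads outward. A single alanine is unlikely to abolish retention of a whole folded protein. A faster-dissociating variant might lose some signal during spreading, but there is no wash step, and faster dissociation usually reflects weaker binding anyway. Ten minutes should suffice for equilibration, magnesium is matched, and each plate carries wild type and blanks. Where curves fail to saturate, reporting lower limits is appropriate.

Finally, HPRT is oligomeric, so a substitution could weaken binding by disturbing subunit contacts or a nearby loop. That would matter if I claimed that these residues touch pppGpp, but weaker binding through an indirect route is still weaker binding.

I would go ahead as planned and conclude that these six substitutions weaken pppGpp binding at least fivefold under the assay conditions. I am quite confident, because the remaining risks are too small or point the wrong way to explain a reproducible shift of more than tenfold.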